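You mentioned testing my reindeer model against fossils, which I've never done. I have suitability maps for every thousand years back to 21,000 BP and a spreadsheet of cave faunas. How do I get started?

Start by asking whether dated reindeer finds fall in places your model rates as suitable at the time, and whether they score higher than cave faunas generally. You can do it all in R with rcarbon and terra.

1. Reshape the spreadsheet to one row per dated layer, with site, coordinates, reindeer present or unrecorded, lab number, radiocarbon age, error and material dated.

2. Grade the records. Direct dates on reindeer bone are best, followed by dates from the same undisturbed layer. Set aside mixed layers and those dated only by their fauna, which would make the test circular. Exclude any fossils used to build the model.

3. Calibrate the dates with IntCal20. Your maps are almost certainly in calendar years, and raw radiocarbon ages are over 3,000 years too young at the older end.

4. Match each median age to the nearest map and extract suitability, keeping one record per grid cell per slice. Plot the points first, since swapped coordinates and caves falling under ice or sea masks are easy to miss.

5. Compare mean suitability at reindeer sites with about 1,000 random draws from all your caves, matching the number in each time slice. This allows for caves being confined to particular landscapes. A useful model should beat about 95% of the draws.

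6. Report the proportion of finds above a threshold chosen beforehand, such as the value retaining 90% of modern records. Repeat using the ends of each date range, especially around the rapid changes near 14,700 and 11,700 BP.

Don't treat layers without reindeer as firm absences, because small samples and hunters' preferences can hide a species. You can rerun without species-poor layers to check your conclusions, but discrimination may not improve, since the richer sites can lie mostly in areas rated suitable even when they lack reindeer. If records are sparse, pool the extracted scores into broader periods with at least 20 or so finds each, or add records from Neotoma.

Try one well-populated slice first, perhaps 15,000 BP. Securely dated finds in unsuitable areas deserve the closest look, as they often reveal conditions that reindeer tolerated but no longer occupy.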